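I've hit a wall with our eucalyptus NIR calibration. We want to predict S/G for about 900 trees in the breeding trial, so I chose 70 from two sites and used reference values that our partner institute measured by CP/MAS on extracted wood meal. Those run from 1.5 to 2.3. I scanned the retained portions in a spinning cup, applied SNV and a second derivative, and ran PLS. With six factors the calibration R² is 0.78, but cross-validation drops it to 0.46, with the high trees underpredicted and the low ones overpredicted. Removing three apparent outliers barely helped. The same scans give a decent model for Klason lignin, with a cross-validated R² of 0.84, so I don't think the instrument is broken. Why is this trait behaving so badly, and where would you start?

I'd start with the reference values. CP/MAS estimates of S/G usually rely on overlapping signals near 153 and 148 ppm, and the latter contains non-etherified S as well as G. That compresses the range in S-rich woods like eucalyptus and makes the result sensitive to processing. Your values probably have a standard deviation near 0.2, so a reference error of 0.15 would alone limit R² to about what you're getting. The good Klason model suggests your scans are sound.

Ask the partner how they calculated the ratio. Subtracting a softwood spectrum roughly preserves rankings but can lower the values and narrow the range further, probably because softwood's own 153 ppm shoulder removes real S signal. If they did that, have them refit the existing spectra with fixed peak positions, widths and shapes. This may not help in every lab or species, so check both sets of values against a second method.

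Either way, resubmit eight to ten samples as blind duplicates. Also send 15 to 20 spanning the range for pyrolysis GC/MS or thioacidolysis. Poor duplicates reveal noise, while good duplicates that rank differently by the second method suggest CP/MAS is tracking something besides S/G. Expect the absolute values to differ between methods. If either check fails, remeasure all 70 from your retained meal. I'd choose pyrolysis for throughput, or thioacidolysis if ether-linked units are your main interest.

The next possibility is that these trees really do vary too little, which the second method will also show. In that case, scan all 900 and add 30 to 50 covering the spectral extremes, families and sites.

Some overfitting is likely too, given the drop from 0.78 to 0.46. Restore the three outliers unless you know something was wrong with them, choose the factor count by cross-validation error, and try restricting the model to about 1600 to 1800 and 2100 to 2350 nm, where lignin absorbs. Plot the residuals by site to catch an offset. Underpredicting highs and overpredicting lows is normal for any weak model, so a slope correction won't rescue it.

Before predicting the whole trial, test on about 20 independent trees, ideally from other families. If the model stays modest, use it to shortlist the most promising 15 to 20% and measure those directly.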